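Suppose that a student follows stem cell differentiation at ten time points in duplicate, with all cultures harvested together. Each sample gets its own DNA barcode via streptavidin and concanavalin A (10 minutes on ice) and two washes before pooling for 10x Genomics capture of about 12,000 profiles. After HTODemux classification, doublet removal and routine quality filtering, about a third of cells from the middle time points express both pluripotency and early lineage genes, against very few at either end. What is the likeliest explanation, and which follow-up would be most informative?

Let's ask first whether two cells could be posing as one. Hashing and HTODemux were developed largely on blood cells and cell lines, and they rely on clean single-cell suspensions with a clear signal on each cell. Do we have those properties? Concanavalin A binds mannose-containing surface glycans, which are abundant throughout differentiation, so every stage should label, even if brightness varies.

Suppose some labels are weak anyway. At 12,000 profiles, we expect roughly 10% doublets. With twenty samples, about 95% of those carry two different barcodes, so most get removed. Only some of the escapees would pair a pluripotent cell with a differentiated one, leaving perhaps a percent or two. They should also turn up under the early and late barcodes. We need a third, confined to the middle, so this falls well short.

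Stem cells are stickier than blood cells, though, and undissociated pairs share one barcode. Those could peak in mixed middle cultures, but a third of profiles would have to be pairs of unlike cells. That would take conspicuous clumping and should give raised RNA counts, so it is unlikely after ordinary dissociation and filtering.

So our likeliest explanation is a real transitional state, in which lineage genes switch on before pluripotency transcripts have decayed. The most informative follow-up is to sort the double-positive cells at a middle time point, using reporters or validated surface markers, and replate them singly in self-renewal and differentiation media alongside the single-positive populations. That confirms co-expression in individual cells and tells us whether they can still revert or are already committed.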